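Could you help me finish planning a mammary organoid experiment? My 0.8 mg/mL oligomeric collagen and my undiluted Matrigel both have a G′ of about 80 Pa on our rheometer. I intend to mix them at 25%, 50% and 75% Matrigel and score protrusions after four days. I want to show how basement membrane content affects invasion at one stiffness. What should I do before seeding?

Your blends are unlikely to share one stiffness. Expect roughly 80 Pa at 25% Matrigel, but softer gels at 50% and 75%. Collagen drops to 0.6, 0.4 and 0.2 mg/mL, losing stiffness disproportionately, and diluted Matrigel is unlikely to compensate for the sparser connections.

First, estimate dilution alone as G′ = 80(1−f)² + 80f², where f is the Matrigel fraction. That gives 40 Pa at the midpoint, although the exponents are provisional and the formula may exaggerate softening at 25%.

Next comes the essential step, which is to measure all five gels in triplicate from one lot. Allow 30 minutes on the rheometer at 37 °C, then use 1 Hz and 1% strain. Support for the pattern is slim, and your materials may shift it.

Then compare fibril length and branching with buffer-diluted collagen by confocal reflection.

If blends soften, protrusions there will reflect ligands, mechanics and connectivity together. Rebuild the series from concentrated collagen at a final 0.8 mg/mL, and recheck it for possible stiffening.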